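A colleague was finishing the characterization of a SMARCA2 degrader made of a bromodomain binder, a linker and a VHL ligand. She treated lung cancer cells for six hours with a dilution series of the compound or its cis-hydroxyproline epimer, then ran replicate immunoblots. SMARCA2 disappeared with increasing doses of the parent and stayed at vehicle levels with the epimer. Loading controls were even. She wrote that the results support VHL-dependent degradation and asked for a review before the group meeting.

Her reading is sound, and the epimer is the appropriate control.

An epimer comparison becomes misleading when a degrader recruits both VHL and CRBN and someone uses it to divide the activity between them. The inverted stereocenter can increase intracellular exposure, and the surviving CRBN arm can turn that extra compound into enough degradation to conceal the loss of VHL. That situation calls for testing the parent itself in wild-type and VHL-knockout cells, and for comparing CRBN engagement in live and lysed cells.

Her molecule has a VHL ligand as its only ligase recruiter. Once that is disabled, there is no second arm through which additional compound could restore degradation. She is also making a yes-or-no claim about dependence, which is far less sensitive to modest exposure differences than an estimate of shares would be.

She should present the two dilution series side by side with their loading controls and keep the sentence as written. Loss of SMARCA2 with the parent, and none with the epimer, supports VHL-dependent degradation.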